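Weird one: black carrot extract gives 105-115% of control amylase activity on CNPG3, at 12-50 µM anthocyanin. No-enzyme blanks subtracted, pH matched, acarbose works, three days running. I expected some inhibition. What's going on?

My best bet is the readout. Black carrot preparations can inflate apparent chloronitrophenol release at 405 nm enough to hide modest inhibition. Something in them may enhance the product's absorbance, which no-enzyme blanks would miss because they contain no product. That mechanism is unproven, and some black carrot extracts may barely inhibit anyway, so check yours.

Run chloronitrophenol standard curves with and without extract at each dose. If the slopes differ, provisionally convert rates with the matching slope. Then measure rates without optics, for example by single-injection calorimetry: inject enzyme into about 1 mM substrate with 0, 50 and 100 µM anthocyanin. Inhibition lowers the initial power and prolongs the reaction. If only calorimetry shows it at 50 µM, trust the calorimetry.

I'd also consider these causes of the extra 5-15%, in order:

- Your control may be losing activity. Dilute amylase sticks to plastic and deteriorates, and extract components can protect it. Add about 0.01% Tween 20 or 0.1 mg/mL BSA throughout and dilute the enzyme fresh. Both can mask polyphenol inhibition, so keep an additive-free comparison.
- The extract may supply chloride or calcium, which activate and stabilise amylase respectively. Give every well about 50 mM NaCl and 1 mM calcium chloride, using MES or HEPES because calcium precipitates with phosphate. Match the solvent too.
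- Plate order or temperature may bias the result, and the same layout would repeat that bias daily. Intersperse controls, prewarm everything and compare linear initial slopes.
- Pigment absorbance drifts after dilution into buffer. Equilibrate for an hour and subtract time-matched blank slopes.

One plate should separate these. Run interspersed controls and extract in your current buffer, with added salts, with Tween, and with both. If an additive lifts the control to meet the extract, that explains the excess. A flat response across doses suggests protection or layout bias, while a rising one suggests salts or optics.

If the excess persists, clean up the extract on C18 and test the aqueous wash and pigment fraction separately, though the interference can survive even HPLC. Above about 50 µM the pigment swamps the signal, so try higher concentrations on starch, measuring maltose by chromatography. Inhibition there can differ from that on tiny CNPG3. For now, I'd call the result inconclusive.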